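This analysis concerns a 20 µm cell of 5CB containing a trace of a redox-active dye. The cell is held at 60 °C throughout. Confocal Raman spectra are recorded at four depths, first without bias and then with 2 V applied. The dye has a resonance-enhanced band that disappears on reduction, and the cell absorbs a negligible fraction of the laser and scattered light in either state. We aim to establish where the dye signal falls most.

We will compare the dye's background-subtracted off/on intensity ratios directly across depths, with uncertainties from repeated cycles.

Such ratios mislead when a field reorients a birefringent liquid crystal, because the changing refractive index alters the focus differently at each depth. Normalisation to a polarisation-insensitive host band is then necessary. At 60 °C, however, 5CB is well above its clearing point of about 35 °C and is isotropic. Neither this small bias nor conversion of a trace dye appreciably changes its index. Collection efficiency therefore cancels within each ratio, and no focus correction is needed.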